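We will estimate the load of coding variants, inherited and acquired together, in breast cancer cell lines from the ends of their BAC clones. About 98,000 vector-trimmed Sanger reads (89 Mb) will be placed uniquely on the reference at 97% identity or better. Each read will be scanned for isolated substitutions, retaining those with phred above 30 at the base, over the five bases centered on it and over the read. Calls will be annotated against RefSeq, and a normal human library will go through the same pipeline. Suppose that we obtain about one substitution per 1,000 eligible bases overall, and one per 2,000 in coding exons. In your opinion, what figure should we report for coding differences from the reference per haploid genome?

I start from the coding rate, since selection leaves exons less variable than the rest of the genome. One substitution per 2,000 bases across roughly 30–34 Mb of coding sequence gives 15,000–17,000. Each BAC comes from a single chromosome copy, so this is already a haploid figure, even in aneuploid lines.

Could sequencing error account for it? Phred 30 means one error per 1,000, uncomfortably close to the signal. But that is only the cutoff, and most Sanger bases in clean neighborhoods score 40 or better. I would expect roughly one error per 10,000 or fewer, at most about a fifth of the coding calls. Dominant error would also tend to equalize the coding and overall rates, whereas these differ twofold and resemble ordinary human variation.

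Misplaced paralogous reads could add false differences, but unique placement removes most, and the 97% cutoff hardly excludes true alleles differing by 0.1%.

I would report about 15,000–17,000 coding substitutions per haploid genome, stating the coding length used and noting that this is a rough extrapolation from a few hundred calls, excluding indels. Nearly all will be inherited, so the normal library should give a similar figure.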